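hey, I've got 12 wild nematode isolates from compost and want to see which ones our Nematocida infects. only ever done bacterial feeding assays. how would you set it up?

I'd run it like a feeding assay with spores mixed into the food. Purify them from live infected worms and use them that day, since spores stored at minus 80 °C may miss a barely susceptible host while still infecting N2.

Bleach each isolate to get clean, synchronised L1s for that day, then put about 500 on a 6 cm NGM plate with OP50 and spores. Use your lab's dose that infects most N2, or titrate around a million spores per plate first. Include infected N2 and a spore-free plate per isolate.

After 72 hours at 23 °C, wash, fix in acetone and stain with a Nematocida rRNA FISH probe. Score 50 to 100 worms for parasites inside intestinal cells, since spores in the lumen only show feeding. Without FISH, use Direct Yellow 96 to find spore clusters at 72 to 96 hours.

Repeat on three days with a new prep each time, retesting negatives at tenfold the dose and out to 120 hours. If you start with frozen spores, trust the positives but repeat negatives with fresh ones. If an isolate bleaches badly, hand-pick eggs instead.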